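An optical reading includes the colour or glow of everything in the light path. Bacteria in brown wood hydrolysate, for example, can lighten it, probably by degrading its components. The fading offsets their increasing turbidity, so that against an uninoculated blank a growing culture may seem dormant.

The error can also add signal. Some proteins near pH 8 emit light, probably from ionized tyrosines, that overlaps tryptophan fluorescence and makes a sheltered tryptophan look exposed. Buffer subtraction leaves it untouched. Both blanks miss a contribution peculiar to the sample.

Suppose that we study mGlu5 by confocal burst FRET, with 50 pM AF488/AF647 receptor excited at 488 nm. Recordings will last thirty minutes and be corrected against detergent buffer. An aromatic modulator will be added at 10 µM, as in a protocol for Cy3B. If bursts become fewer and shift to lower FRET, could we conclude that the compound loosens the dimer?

Again, sample and blank differ by more than the target, and any optical effect of that difference will be charged to the target. The modulator stands where the pigment and tyrosines stood. If it emits, it could mask bursts and swell donor counts, imitating both signs of loosening.

For this compound that is only a suspicion, but there is a precedent. BINA raises the background at 488 nm, probably by fluorescing, so mGlu2 measurements with AF488 use 1 µM in place of the 10 µM used with green excitation. With saturating glutamate, bursts stay distinguishable and reorientation stays complete. Before interpreting mGlu5, record protein-free blanks with and without its modulator. Keep 10 µM if they are clean. Otherwise titrate downward, confirming saturation on a green-excited sensor, and switch to a redder donor if no dose satisfies both needs.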